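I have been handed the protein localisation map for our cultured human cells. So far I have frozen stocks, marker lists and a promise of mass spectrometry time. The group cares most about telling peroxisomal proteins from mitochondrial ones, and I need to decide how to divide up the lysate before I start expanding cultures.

Mixed fractions can still give distinct profiles. I'll therefore lyse gently, collect nine successively harder pellets up to 120,000 × g plus supernatant, and compare sum-normalised profiles. Probably because pelleting exploits size, it can resolve my pair better than 8–18% equilibrium iodixanol. Gradients remain an option, since mouse liver peroxisomes band distinctly denser than mitochondria in heavier iodixanol after pelleting. With evidence from one cell line and mixed experience elsewhere, I'll pilot my markers first, watching the likely weak pairs: peroxisome/endoplasmic reticulum (ER), ER/plasma membrane and lysosome/mitochondrion.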